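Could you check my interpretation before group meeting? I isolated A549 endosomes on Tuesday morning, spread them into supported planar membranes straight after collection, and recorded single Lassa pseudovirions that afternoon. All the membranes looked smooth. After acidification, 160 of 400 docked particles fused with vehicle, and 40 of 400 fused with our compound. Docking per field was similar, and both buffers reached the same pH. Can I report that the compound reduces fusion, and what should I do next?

Yes, the ordinary interpretation is right. Docking without fusion can mislead when endosomes have been stored at −80 °C, because thawed material can form malformed membranes that still bind particles. Yours went directly from isolation to measurement on the same day, so they were never frozen. The smooth membranes and working vehicle control also show that the preparation supported fusion.

Analyze the counts as usual. Efficiency is the number of fused particles divided by the number docked, which gives 0.40 for vehicle and 0.10 for the compound. Inhibition is 1 − (treated efficiency / control efficiency), so you have 1 − (0.10 / 0.40), or 75%. Similar docking suggests that the compound acts after attachment, although it does not identify the target.

At the meeting, report 75% inhibition at this concentration in one preparation, and show the raw counts. Next, run a concentration series with a vehicle control from the same day and preparation. Then repeat it with independent isolations to estimate biological variation. Tuesday's result needs no storage test or adjustment.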